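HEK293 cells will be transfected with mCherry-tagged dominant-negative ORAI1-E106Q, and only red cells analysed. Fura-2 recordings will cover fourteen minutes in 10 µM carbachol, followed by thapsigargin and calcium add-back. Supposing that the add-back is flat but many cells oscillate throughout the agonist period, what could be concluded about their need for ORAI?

Untransfected cells are the obvious worry, but selecting red cells excludes them. More troublesome is that suppression is being equated with absence. Activity that survives an inhibitor raises the baseline and is assigned to another source. Mouse kidney extracts, for instance, can retain native phosphatase activity despite heat and an inhibitor, and it is then mistaken for an introduced reporter enzyme.

Here the surviving activity would be calcium entry, probably too slight for Fura-2 yet sufficient to replenish stores. Its spikes would be misassigned to an ORAI-independent process.

The result would therefore establish neither independence nor a failed construct. E106Q can flatten add-back while only partly inhibiting HEK293 oscillations, though it largely stops those of HSG salivary cells. Completeness must be tested on the oscillations themselves. Compare control, mutant and ORAI triple-knockout cells in 2 mM calcium, then apply 5 µM Gd3+. Spiking that this blocker abolishes probably depended on residual entry.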